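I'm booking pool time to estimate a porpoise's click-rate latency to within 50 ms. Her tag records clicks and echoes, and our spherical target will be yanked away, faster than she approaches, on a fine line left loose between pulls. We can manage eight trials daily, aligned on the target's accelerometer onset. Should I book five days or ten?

Every trial will be aligned on an event in the rig that may precede anything she can sense. An error of that kind always points the same way, so replication cannot average it out.

As your line comes taut it turns the sphere, triggering the sensor but scarcely changing the echo. She probably has nothing to react to yet. Even ten days could leave you about 100 ms too high, twice your tolerance.

Let the number of usable echograms decide the booking. Plot target range from her tag on the first day, and align trials on the point of the V, where range begins to increase. Count only sharp, unobscured turns, and use that yield and the scatter in her responses to budget the remaining days. Keep logging acceleration, as your record of how strong the pulls were.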